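An old pile of hay lies between two rocks, and a surveyor records it as fresh evidence of a pika. Add some misjudged droppings and calls heard from beyond the boundary, repeat over many visits, and the animals seem to occupy more plots than they do.

Now consider malaria genes that resist being knocked out. You might call them essential, but some constructs simply fail, and repeating the selection repeats the fault. Both investigators have counted their method's misfires as biology, and more effort won't cure that.

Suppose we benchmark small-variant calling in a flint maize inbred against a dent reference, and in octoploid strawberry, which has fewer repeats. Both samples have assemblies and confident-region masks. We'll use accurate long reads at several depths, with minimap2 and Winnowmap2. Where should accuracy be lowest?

You may pick the octoploid. But ask where misfires can pass as variants. Flint reads with no home in the reference get confidently assigned to related repeats inside the mask, like calls from beyond the plot. Like the faulty construct, they repeat their error, so depth strengthens false variants.

Maize may well fare worse, because missing sequence can cost more than polyploidy, though that is known for tetraploids and untested for octoploids. Also expect lower F1, our balance of precision and recall, from Winnowmap2, despite a tie in humans. That ranking rests on few samples, so start with minimap2 and compare. To test the cause, simulate 10-fold and 30-fold flint reads, retain those drawn mostly from one-to-one regions, and rerun. Precision should improve, and the penalty for depth should vanish.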